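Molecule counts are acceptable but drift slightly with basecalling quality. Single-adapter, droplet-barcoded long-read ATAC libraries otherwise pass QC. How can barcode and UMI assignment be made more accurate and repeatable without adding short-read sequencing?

I would count molecules by corrected cell barcode plus both Tn5 insertion coordinates, and use UMIs only as supporting evidence. Basecalling errors create false UMIs, which probably explains the drift, and barcoded primers can give one fragment several UMIs during droplet PCR. Start with about 5 bp of tolerance at each end.

Next, use both ends of each read. Single-adapter molecules can carry the barcode twice, giving you two readings of it. Locate each tag by its flanking sequence, orient the two alike, and score them jointly against your whitelist or a list built from abundant, high-quality barcodes. Allow one or two edits, require a clear margin over the runner-up, and set aside confident disagreements as possible chimeras or multi-bead droplets.

Expect the two UMIs to match in most dual-barcode reads as well, probably because the complementary adapters fold together, letting one end copy the other's tag. The share may vary by platform, so measure yours. If pairs fall within two edits far more often than shuffled pairs from the same cell, make a quality-weighted consensus of those pairs and use their disagreements to estimate each run's error rate. Leave clearly different pairs unmerged, but keep those reads and the single-barcode ones.

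For repeatability, rebasecall every run with one fixed super-accuracy model, with trimming off, and compare at equal depth. To confirm the fix, split one run into higher and lower quality reads, matched for number and length, and check that the counts converge.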